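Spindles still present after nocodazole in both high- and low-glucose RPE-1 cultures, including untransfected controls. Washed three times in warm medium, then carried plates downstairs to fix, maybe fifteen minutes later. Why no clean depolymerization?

The spindles almost certainly grew back after you washed out the drug. Nocodazole is rapidly reversible, and three warm washes followed by fifteen minutes is essentially a standard spindle reassembly experiment. Microtubules start regrowing within a minute or two, and recognizable spindles can form in the time you allowed. Seeing the same thing at both glucose levels and in untransfected cells fits that explanation.

Next time, fix at the bench where you treat the cells. Aspirate the drug medium and immediately add either methanol at −20°C for 5 to 10 minutes or 4% formaldehyde for 10 to 15 minutes. If fixation has to happen downstairs, carry the plates down still in nocodazole, and include the same concentration in any rinse. Pipette gently, because arrested cells detach easily and your washes may have removed many of them.

To confirm the cause, treat three coverslips together. Fix one straight from the drug, one after your usual washes and trip, and one after the same handling with nocodazole present throughout. Spindles in only the second would settle it. Include a DMSO control to check the staining.

If spindles persist even with direct fixation, check these in order:

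- The dose may be too low. Around 100 ng/mL (0.33 µM) arrests cells but can leave microtubules and small spindles. For full depolymerization, use 3.3 to 10 µM for one to two hours.
- The stock may have precipitated or deteriorated. Use a fresh DMSO aliquot and mix it thoroughly into warm medium.
- Stable kinetochore fibers may be surviving a short treatment. Extend the exposure, or add 30 to 60 minutes on ice with the drug present.

Two bright tubulin dots per cell are usually just centrioles and don't indicate failure. If you intended a washout to measure regrowth, fix a time-zero sample in the drug, then others at about 2, 5 and 15 minutes. The existing plates can't tell you whether the initial depolymerization was complete.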